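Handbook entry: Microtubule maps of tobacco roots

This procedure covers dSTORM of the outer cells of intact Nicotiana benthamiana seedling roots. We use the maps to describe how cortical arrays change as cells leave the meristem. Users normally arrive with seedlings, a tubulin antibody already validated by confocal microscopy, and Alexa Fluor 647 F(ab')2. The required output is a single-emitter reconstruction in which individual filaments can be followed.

1. Plan a secondary series of 0.02, 0.04, 0.1 and 0.4 µg/mL before anything else. If roots are scarce, begin at 0.04. The familiar 1-10 µg/mL can make reconstruction impossible, because walls limit TIRF, deeper light excites unfocused dye, and densely stained bundles contain several active emitters at once. Confocal validation does not test for this.

2. Fix the roots and digest their walls gently to admit antibodies. Keep them whole, since freeze shattering can snap microtubules.

3. Incubate in 1 mg/mL sodium borohydride for 20 minutes to suppress the tissue's own fluorescence.

4. Use about 1 µg/mL primary throughout, because the secondary has the greater effect on precision. Apply each secondary dilution for three hours at 37°C, wash away unbound antibody, and postfix to secure the rest.

5. Image slightly below the critical angle to reach past the wall. Gather 20,000-30,000 frames at around 20 Hz, with events lasting two to three frames. Include beads so that drift can be removed.

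6. Score each dilution by σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). The inputs are point spread function standard deviation (s), pixel size (a), photons per event (N) and background noise in photons per pixel (b). Dropping the background term flatters overstained roots.

7. Accept the lowest σ that preserves unbroken filaments, expecting roughly 0.04-0.1 µg/mL. Foggy frames with colliding spots need less secondary. Gapped filaments with well-spaced spots indicate overdilution or damage.

8. Validate by aligning about 30 isolated, point-like clusters, since calculated precision can be optimistic. Their full width at half maximum should match 2.35σ, around 40 nm at best. Look for single filaments 50-60 nm across and distinct pairs at about 70 nm.

The starting values come from limited Arabidopsis work and have transferred unevenly between labs. Confirm them in tobacco before staining a full experiment.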